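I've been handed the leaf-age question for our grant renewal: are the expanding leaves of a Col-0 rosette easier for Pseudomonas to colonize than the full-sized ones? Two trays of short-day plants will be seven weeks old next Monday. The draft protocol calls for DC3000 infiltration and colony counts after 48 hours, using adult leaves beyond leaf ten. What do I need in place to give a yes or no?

I need a coronatine-deficient (cor−) mutant beside its parent. Wild type can grow about equally at both ages while cor− does better in young leaves, so matching wild-type counts wouldn't justify a no. The pattern varies between labs, which makes my first run a check of it.

I'll take both ages from the same plants, infiltrate each strain separately at OD600 0.0002 in 10 mM MgCl₂, and confirm even delivery at day zero. At 48 hours I'll calculate each strain's young-minus-mature gap in mean log₁₀ CFU/cm², with confidence intervals, and test the age × strain interaction.

Why would wild type hide a gap? That's unsettled. Coronatine might suppress the stronger salicylic acid defenses of mature leaves, although the gap persists in npr1 mutants, so NPR1-dependent signaling can't explain everything. Or wild type may approach a growth ceiling at both ages. My counts won't separate these explanations, and I'd run both strains under either.

If the cor− gap is clearly larger, I'll report both without naming a cause. If both gaps are clear and similar, I'll continue with wild type.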